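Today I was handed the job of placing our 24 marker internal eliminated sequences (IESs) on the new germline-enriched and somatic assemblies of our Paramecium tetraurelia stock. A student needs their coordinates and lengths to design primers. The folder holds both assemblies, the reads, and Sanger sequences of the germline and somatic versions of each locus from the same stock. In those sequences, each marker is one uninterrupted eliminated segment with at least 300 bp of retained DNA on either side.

My default is to realign each insertion locally and accept it if one TA-bounded deletion gives back the somatic sequence. Is there any reason to distrust that here?

It goes wrong when two IESs have only one or a few retained bases between them. The aligner cannot anchor on so little sequence and opens one long gap. Deleting from the first TA to the last then takes out retained DNA too, and the filter generally discards both elements. If I were cataloguing unknown loci, I would test rejected insertions and sites seen only in reads as possible pairs.

But the Sanger sequences already settle the structure of these loci. No marker contains a retained stretch, and 300 bp on each side is ample for anchoring. There is no close neighbour to merge with, so one gap really is one element, and a two-deletion search would add nothing.

I will run the ordinary filter, considering equivalent gap placements, and report each length counting one TA. Then I will check the boundaries against the Sanger records and send the student the coordinates.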